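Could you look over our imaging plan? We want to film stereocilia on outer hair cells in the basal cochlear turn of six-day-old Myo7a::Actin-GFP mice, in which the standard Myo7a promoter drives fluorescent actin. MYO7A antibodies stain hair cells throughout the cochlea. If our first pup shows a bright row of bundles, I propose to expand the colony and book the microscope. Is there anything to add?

That bright row would give false reassurance. In this line at six days, inner hair cells express clearly, while outer hair cells are weak apically and essentially dark basally, despite their antibody staining. Before breeding more, counterstain a few day-six cochleae for the hair cell marker MYO6. With fixed imaging settings, count the GFP-positive fraction of each cell type separately in the apical, middle and basal turns. If your targets are too dim beside bright inner cells, try Atoh1-Cre with a Cre-activated, CAG-driven actin reporter. Its advantage is unproven, so score it identically and adopt it only if basal outer cells light up.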